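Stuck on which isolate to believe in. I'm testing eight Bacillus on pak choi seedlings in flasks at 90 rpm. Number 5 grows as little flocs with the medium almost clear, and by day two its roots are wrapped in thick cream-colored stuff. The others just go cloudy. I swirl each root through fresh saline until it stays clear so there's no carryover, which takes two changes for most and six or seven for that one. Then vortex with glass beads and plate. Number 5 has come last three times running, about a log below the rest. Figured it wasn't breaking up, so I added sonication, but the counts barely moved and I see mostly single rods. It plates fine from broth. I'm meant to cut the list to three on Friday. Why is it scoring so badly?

You are most likely washing number 5's biofilm off before you count it. The cloudiness in those six or seven rinses is probably the cream coating itself, since its nearly clear medium leaves little to carry over. Rinsing until clear therefore strips the heaviest colonizer hardest. Sonication giving single rods without raising counts argues against clumping.

Before Friday, give all eight the same two gentle dips, with fixed volume and time, then bead-vortex, plate and express counts per root weight. Use three or more flasks each if you have them. On extra number 5 roots, do your old wash series and plate every rinse as well as the root. If the later rinses hold the missing log, you have your explanation. Photograph roots before and after both washes, and treat counts as minimums if even dipping strips the coating. You should have colonies the next day.

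If the rinses and root are both low, look at the coating under the microscope, as it may be mostly matrix or dead cells. Check too that it follows the root surface, because flocs can simply snag on roots in a shaken flask.

Loose biofilm may also seed new roots. If time allows, shake a colonized, dipped seedling with a sterile one in fresh medium for 48 hours (six pairs per isolate), then dip and count the new root. Favor that ranking if rinsing losses are heavy.

I'd keep number 5 in the three, provided the seedlings look healthy, and choose the other two on counts. Your current assay measures firmly attached cells, and neither assay establishes persistence, so confirm the shortlist in sand or soil.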